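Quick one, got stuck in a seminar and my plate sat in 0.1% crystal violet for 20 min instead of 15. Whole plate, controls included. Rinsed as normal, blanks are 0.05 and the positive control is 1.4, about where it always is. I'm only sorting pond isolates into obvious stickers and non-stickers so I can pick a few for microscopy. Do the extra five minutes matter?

No, your plate is fine. Staining has largely levelled off by 15 minutes, every well got the same treatment, and your blanks and positive control show nothing has shifted. Just note the 20 minutes in your book.

Go ahead and pick a few strong stickers with consistent replicates, plus a non-sticker that grew well for comparison. If you'll be imaging on glass, try a plastic coverslip too, since isolates that stick to polystyrene don't always stick to glass.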